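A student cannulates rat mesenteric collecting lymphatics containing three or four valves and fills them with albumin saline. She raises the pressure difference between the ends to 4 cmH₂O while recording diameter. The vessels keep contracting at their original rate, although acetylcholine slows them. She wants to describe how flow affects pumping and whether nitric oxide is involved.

**Are her vessels damaged?**

Probably not. Healthy segments this long rarely respond at these gradients, probably because their resistance limits shear. That explanation remains an inference.

**How can she obtain inhibition?**

She can use two-valve segments or add 1 mM L-arginine to the luminal saline, reporting the supplemented response as enhanced. Either works in most vessels.

**Where should she apply 100 µM L-NAME?**

She should use separate, unsupplemented vessels, because arginine competes with the blocker and often overcomes it. Comparing two-valve segments before and after L-NAME tests native nitric oxide dependence.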